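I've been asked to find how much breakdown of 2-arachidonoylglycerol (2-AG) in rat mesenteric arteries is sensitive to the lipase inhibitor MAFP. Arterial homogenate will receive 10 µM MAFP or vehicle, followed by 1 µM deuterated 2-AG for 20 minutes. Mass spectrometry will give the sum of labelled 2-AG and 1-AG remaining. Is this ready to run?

Spontaneous conversion to 1-AG is the familiar worry, but summing the isomers disposes of it.

What makes me pause is judging an enzyme through a generous dose of blocker. That misleads whenever the blocker has another way to move the measurement. In phenylephrine-contracted segments of these arteries, MAFP above 30 nM reportedly lowers tension itself, for unknown reasons, which can pass for a stronger 2-AG response. For myography I'd stay at 30 nM for 40 minutes.

But that error needs intact, contracted muscle and a force reading. I'll have ground-up tissue and be counting molecules, and micromolar inhibitor is normal for that. I'll keep 10 µM, run the 20-minute incubation, and report the difference from vehicle as MAFP-sensitive breakdown.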